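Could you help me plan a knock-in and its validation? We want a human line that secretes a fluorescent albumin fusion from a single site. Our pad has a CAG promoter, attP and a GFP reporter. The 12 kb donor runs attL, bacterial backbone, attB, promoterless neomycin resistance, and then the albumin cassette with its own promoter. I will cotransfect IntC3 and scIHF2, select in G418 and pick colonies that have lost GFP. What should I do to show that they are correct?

Start with the map, because it may change your donor. You might expect attP to pair with attB, or the two donor sites to recombine first and discard the backbone. With IntC3, the likeliest recovered product is the complete plasmid inserted through attL.

1. Open the donor at attL and read around the circle. POP′ × BOP′ regenerates attP and attL, with no attR:

   flank – CAG – attP – backbone – intact attB – neo – albumin cassette – attL – GFP – flank.

2. Reconsider selection before transfecting. The backbone separates CAG from neo in this product, so I would add a marker with its own promoter. Pick generously, since perhaps only a third of colonies with the right resistance and color will prove targeted. Neither trait reveals the route.

3. Draw the two competing products too, and run all four junction PCRs on each colony, with parental DNA as a control.

   | Route | Upstream pair | Downstream pair |
   |---|---|---|
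   | Whole donor through attL | CAG and backbone | Albumin cassette end and GFP |
   | Whole donor through attB | CAG and neo | Backbone and GFP |
   | Backbone-free circle | CAG and neo | Albumin cassette end and GFP |

   Place primers close to each predicted join and score by size. Looking only for the short CAG-to-neo band would miss the most likely product.

4. Subclone the positives, sequence both ends, and verify the internal order by PCR, including the backbone–attB–neo stretch.

5. Establish copy number on a Southern blot, choosing a fragment that runs from the insert into flanking DNA.

If neo must sit directly behind CAG, delete attL from the donor. If bacterial DNA is unacceptable, build in sites for Cre or Flp now and verify the removal separately.

This preference is documented only for similar donors at one locus in one cell line, so count the routes you recover. When all n independent clones agree, 0.05^(1/n) gives the one-sided 95% lower bound on that route's share. Reassess if you change the integrase variant, pad location or cofactor.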